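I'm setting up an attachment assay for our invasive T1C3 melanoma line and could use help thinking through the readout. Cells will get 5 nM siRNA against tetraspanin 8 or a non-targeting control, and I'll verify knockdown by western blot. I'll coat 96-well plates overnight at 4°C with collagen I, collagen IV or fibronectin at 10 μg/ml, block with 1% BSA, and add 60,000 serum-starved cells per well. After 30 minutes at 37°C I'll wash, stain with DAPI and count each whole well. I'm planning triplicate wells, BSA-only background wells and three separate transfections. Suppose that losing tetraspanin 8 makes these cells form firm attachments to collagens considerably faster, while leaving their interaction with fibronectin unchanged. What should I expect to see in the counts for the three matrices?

I'll follow the cells from the dish to the count. They are transfected, starved, detached and counted, so seeding equal numbers of viable cells removes any growth difference caused by the siRNA. Harvesting could leave the stickiest cells behind or damage their integrins, but with complete, gentle detachment that should be minor. In the well, they settle, and each either grips firmly enough to survive washing or is discarded. DAPI then reports the retained nuclei regardless of how far the cells have spread, and thirty minutes is too short for division to matter. Counting the whole well captures cells pushed towards the edge.

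Could the readout hit a ceiling? Roughly, 60,000 rounded cells of 15 μm diameter cover a third of a 0.32 cm² well, so there is room for them, and their nuclei should mostly be separable. Faster attachment would be hidden if nearly all the controls had already stuck, but thirty minutes, including settling time, usually falls while attachment is still rising.

I also wonder whether the single coating concentration could dictate the result. Very sparse collagen might hold neither group, and dense collagen might narrow the gap. However, 10 μg/ml is an ordinary working concentration that supports attachment well above background. It could affect the size of the difference, but erasing a considerable speed advantage would again require the controls to be almost finished, and nothing here suggests that.

So I expect clearly more nuclei with tetraspanin 8 knockdown than with control siRNA on both collagen I and collagen IV, and about equal counts for the two on fibronectin. BSA-only wells should be low for both. I'd subtract that background and compare knockdown with control within each matrix, since the absolute counts and the fold increases on the two collagens need not match.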